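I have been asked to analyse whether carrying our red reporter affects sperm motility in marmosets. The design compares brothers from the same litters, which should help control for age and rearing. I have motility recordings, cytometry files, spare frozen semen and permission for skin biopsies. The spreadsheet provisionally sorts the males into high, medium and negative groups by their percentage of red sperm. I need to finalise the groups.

My comparison depends on knowing who inherited the reporter, and this spreadsheet cannot tell me. These brothers shared blood stem cells as fetuses, and a carrier's non-transgenic twin can have plenty of fluorescent sperm. My medium group could therefore contain non-carriers, blurring any real effect on motility. There is too little evidence to say how common that is or to pick a safe cutoff, so I will genotype everybody.

Blood or raw biopsy would risk giving me the brother's genotype. I will grow out fibroblasts, put them through a freeze and thaw, and give them at least five more days in culture before PCR for the reporter and a host gene. Cells from a female with a male twin can go through alongside them, since losing her SRY signal would show that the depletion works.

I will also amplify sperm DNA from the spare semen, including known positive and negative samples. Double positives become my carriers and double negatives my controls, however red they look. Anyone with weak or conflicting bands stays unassigned until I have retested purified sperm. Then I can compare motility.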